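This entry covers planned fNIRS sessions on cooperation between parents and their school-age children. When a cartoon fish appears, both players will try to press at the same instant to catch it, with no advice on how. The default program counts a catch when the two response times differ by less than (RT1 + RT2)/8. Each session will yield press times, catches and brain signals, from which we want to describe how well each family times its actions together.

Each catch comes from comparing two delays after one cue, against a tolerance that grows with those delays. Adult couples commonly race, and win somewhat over half their trials that way. Waiting scores higher and widens the tolerance. Catches alone therefore cannot measure coordination. Results vary by lab, and families may behave differently, so the first step matters most.

1. Pilot with your intended ages. View response times (RTs) and raw gaps beside catches to learn who races and with what success.
2. Rescore racing parents against racing children from other families. This estimates how often speed succeeds without adjustment to that partner.

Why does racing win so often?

The cause isn't settled. Fast reactions may be alike without any coordination. Alternatively, players may adopt speed as a joint strategy and refine it through feedback.

3. Retain the default if racing is uncommon, rarely succeeds, or you need an exact replication, and report its frequency. Use steps 4 to 7 if it is common and successful and you want deliberate timing.
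4. Express RTs in seconds from the fish's appearance. Set A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT elsewhere. Grant a catch when the raw gap is under (A1 + A2)/8. This tightens fast trials, with constants that join almost smoothly but aren't known to be optimal.
5. Start trials with 5 s for planning and use a 6 s timeout, leaving room for unhurried presses. Penalize early and absent ones.
6. Explain that pressing quickly makes the fish harder to catch, so players know speed has a cost. Share neither formula nor breakpoint.
7. Pilot again. Experience with this rule comes from men in dual fMRI, and its effects on racing, coordination and interbrain coherence are not established.

Both rules remain generous to slow families. Always report gaps with RTs, and do not credit extra catches as closer synchrony when the gaps are no smaller.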